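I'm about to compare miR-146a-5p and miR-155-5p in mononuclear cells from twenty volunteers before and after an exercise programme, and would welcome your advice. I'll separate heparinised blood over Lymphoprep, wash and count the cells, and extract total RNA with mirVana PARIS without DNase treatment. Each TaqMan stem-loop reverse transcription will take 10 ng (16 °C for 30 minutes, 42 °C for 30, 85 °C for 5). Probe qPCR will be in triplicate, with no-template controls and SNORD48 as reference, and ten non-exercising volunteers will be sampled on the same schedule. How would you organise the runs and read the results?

I'd keep each volunteer's before and after samples together through extraction, reverse transcription and PCR, mix exercisers and controls in every batch, and test whether the change in ΔCt differs between the groups. Your preparation should work as planned.

Keeping pairs together means that batch shifts largely cancel within each person. I'd freeze the washed cells or lysates consistently, then process them under coded labels. Sixty samples with three assays in triplicate make 540 wells, so include no-template controls and a pooled RNA calibrator on every plate. Collect blood at the same time of day and at a fixed interval after the last workout, say 48 hours, so that you measure the training effect.

The heparin gives me a moment's pause, since it inhibits reverse transcription and PCR. But it stays mostly in the plasma, and you separate and wash the cells before purifying their RNA, so little should reach the reactions. Skipping DNase is also reasonable, because stem-loop assays are highly selective for the mature microRNA over genomic DNA. I wouldn't change either step.

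For the analysis, average the triplicates, looking again at any that spread by more than about half a cycle, and confirm that SNORD48 is steady across groups and visits. Calculate ΔCt as target minus SNORD48, then each person's ΔΔCt as after minus before. Compare those changes between the twenty exercisers and ten controls with Welch's t-test, correcting for the two microRNAs. Do the statistics on the Ct scale and convert to fold changes with confidence intervals afterwards.

If exercisers average one cycle lower than controls in ΔΔCt, that is about a twofold relative increase in their mononuclear cells, and one cycle higher is a halving. Equal shifts in both groups point to time or handling, while no difference with a narrow interval argues against a sizeable training effect.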